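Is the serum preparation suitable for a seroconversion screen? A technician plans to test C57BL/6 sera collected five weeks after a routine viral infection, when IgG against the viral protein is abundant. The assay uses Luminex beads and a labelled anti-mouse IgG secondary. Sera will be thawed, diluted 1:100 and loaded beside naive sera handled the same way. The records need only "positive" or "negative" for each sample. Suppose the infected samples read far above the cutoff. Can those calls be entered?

Unheated mouse serum contains active complement, which suppresses bead assay signals. At 1:20, IgM and IgG read roughly two- to tenfold low. Strong samples lose signal but remain positive, whereas weak IgM can fall below the cutoff and stay undetectable on further dilution. When IgM, weak responses or timing matter, the remedy is to heat serum once at 56°C for 30 minutes and test at 1:20 against identically treated negatives.

This screen asks only for a yes or no on abundant IgG. Such IgG stays positive despite suppression, and dilution largely restores its signal. Unheated serum at 1:80 to 1:160 reads about as high as heated serum at 1:20 to 1:40. The planned 1:100 falls within that range, so the preparation is adequate.

Proceed as follows.

1. Dilute the unheated test sera 1:100, as planned.
2. Prepare the known negatives unheated at 1:100 too, because a cutoff must come from serum handled like the samples.
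3. Include the usual positive control. Serum effects differ between labs, so check on this plate that a known positive from a similar bleed separates clearly from your negatives.
4. Incubate with the beads, wash, add the anti-IgG secondary and read according to your normal protocol.
5. Calculate the IgG cutoff from the matching negatives by your established rule. Do not borrow one from a heated run, since heating raises cutoffs.
6. Score each sample against that cutoff, and record the result as an IgG call at 1:100.

A later request to date the onset of the response, or to look for lingering IgM, would call for heated aliquots at low dilution. The present request involves neither, and samples already far above the cutoff need no extra sensitivity. Keep the routine preparation and enter them as IgG positive.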